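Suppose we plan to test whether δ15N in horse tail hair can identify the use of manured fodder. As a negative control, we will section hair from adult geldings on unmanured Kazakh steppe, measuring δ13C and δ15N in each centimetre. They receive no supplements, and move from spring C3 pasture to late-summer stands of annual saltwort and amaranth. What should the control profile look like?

The periods being compared differ in something besides the treatment of interest. If that also contributes to the indicator, the period with more of it will look treated. Microscopists meet a similar difficulty when a scarce protein becomes more plentiful: its image grows less noisy, which probably improves its correlation with a marker even without any change in position.

Here the changing quantity is C4 intake. Late-summer hair should rise in δ13C and may rise in δ15N too. Anyone expecting a flat nitrogen profile could wrongly infer unrecorded feeding with manured crops.

The direction comes from knowledge of the plants. In semi-arid northern China, wild C4 herbs average about 2.3‰ above coexisting C3 herbs, and roughly 1–5‰ by species. At 2.3‰, a shift from 10% to 70% C4 would add about 1.4‰. Results from other places are mixed, so treat this as a suspicion and analyse both plant types from shared plots along the horses' route. For each segment, multiply the local offset by the change in C4 fraction since spring, estimated from δ13C, and subtract it. If forage type explains the peak, the adjusted profile should be roughly level.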